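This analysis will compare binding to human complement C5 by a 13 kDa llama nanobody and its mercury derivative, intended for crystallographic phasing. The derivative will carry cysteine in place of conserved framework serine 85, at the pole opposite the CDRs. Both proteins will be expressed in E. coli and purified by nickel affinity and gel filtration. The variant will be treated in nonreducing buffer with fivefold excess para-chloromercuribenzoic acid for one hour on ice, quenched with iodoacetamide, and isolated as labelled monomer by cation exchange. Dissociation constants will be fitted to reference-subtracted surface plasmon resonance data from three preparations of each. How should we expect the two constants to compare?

The label could weaken binding only by contacting C5 or by altering the fold that supports the CDRs. Position 85 is exposed on the framework at the opposite end of the domain, roughly 3 nm from the binding loops, whereas the mercuribenzoate group extends less than about 1 nm. Serine to cysteine is a conservative surface change, and the buried structural disulfide remains oxidized in nonreducing buffer, so it offers no free thiol to either reagent. Isolation of labelled monomer also removes disulfide-linked dimers that could distort the fits. There is therefore no likely route by which the modification would obstruct or reshape the binding site.

We will compare mean log dissociation constants across the three preparations and report the derivative-to-parent ratio with its confidence interval, alongside the association and dissociation rates. Differences within roughly twofold will be read as ordinary variation in active concentration and fitting. We expect the two dissociation constants to be the same within experimental error, with a ratio close to one.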